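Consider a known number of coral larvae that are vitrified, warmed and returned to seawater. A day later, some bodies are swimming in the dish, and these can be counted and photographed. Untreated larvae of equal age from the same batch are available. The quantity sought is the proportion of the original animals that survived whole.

Suppose W of N larvae survive whole, while others crack, as apparently happens, leaving F normal-looking swimming pieces. Counting well-shaped, directional swimmers gives S = W + F, so S/N only bounds W/N from above. Deaths can keep S below N, concealing F.

Pieces share their parent's volume, however, so size can expose them. Estimate V = (4/3)πb²c from each outline's major and minor semi-axes, b and c. Divide the swimmers' median by the untreated median. A ratio near one supports reading S/N as survival, while a much lower ratio suggests splitting, without proving it.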